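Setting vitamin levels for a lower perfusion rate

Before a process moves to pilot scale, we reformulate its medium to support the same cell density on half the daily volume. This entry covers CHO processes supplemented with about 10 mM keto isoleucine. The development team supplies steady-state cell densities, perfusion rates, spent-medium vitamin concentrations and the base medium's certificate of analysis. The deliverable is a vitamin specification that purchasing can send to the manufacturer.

A spent-medium concentration reflects both cellular consumption and chemical loss. Keto isoleucine at this level can cost fresh medium upward of half its riboflavin, so the certificate may overstate supply and inflate calculated demand. Thiamine is largely preserved, although it forms adducts.

1. Determine riboflavin in the supplemented and unsupplemented media as actually fed, because the whole specification depends on the true inlet. A labeled internal standard compensates for ion suppression.
2. Follow cell-free portions through the intended storage and reactor conditions. The loss is poorly characterized, so hold times must come from these measurements.
3. Compute demand as q = [D(Cin − Cout) − L]/Xv. Here D is perfusion rate, Cin and Cout are measured inlet and outlet concentrations, L is the volumetric chemical loss rate in the vessel, and Xv is viable density. This isolates the cells' share.
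4. If riboflavin was depleted, repeat with it restored, since undersupplied cells may consume less.
5. Estimate the required inlet as target outlet + (qXv + L)/D at pilot conditions. Assay a finished test batch at its longest hold before ordering, because extra riboflavin may also be lost.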